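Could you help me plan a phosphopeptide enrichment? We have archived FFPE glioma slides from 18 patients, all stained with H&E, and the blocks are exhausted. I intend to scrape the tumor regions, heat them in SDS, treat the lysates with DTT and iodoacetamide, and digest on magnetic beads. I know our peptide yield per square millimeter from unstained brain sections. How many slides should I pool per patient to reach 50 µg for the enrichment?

Change the order of your preparation before counting slides. Reducing and alkylating in H&E lysate can cost up to 80% of the peptides, so your unstained figure could promise 50 µg where you get 10. Doing the SP3 bead clean-up first brings yield back to about the unstained level.

Extract in 2% SDS, 300 mM Tris, pH 8, leaving out DTT and iodoacetamide. Add ten times the protein mass in beads and 2.5 volumes of acetonitrile, then shake for 10 minutes. Wash twice with 70% ethanol and once with acetonitrile. Resuspend in 80 µL of 50 mM ammonium bicarbonate. Now apply 10 mM DTT at 50 °C, then 20 mM iodoacetamide at 22 °C in darkness, for 45 minutes each. Digest with trypsin and clean the peptides.

Eosin is the suspected culprit, though the evidence is thin. Try both orders on expendable stained and unstained sections from several donors, measuring peptides fluorometrically. Then divide 50 µg by the stained, clean-up-first yield per square millimeter. Pool enough slides to cover that area with a margin.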